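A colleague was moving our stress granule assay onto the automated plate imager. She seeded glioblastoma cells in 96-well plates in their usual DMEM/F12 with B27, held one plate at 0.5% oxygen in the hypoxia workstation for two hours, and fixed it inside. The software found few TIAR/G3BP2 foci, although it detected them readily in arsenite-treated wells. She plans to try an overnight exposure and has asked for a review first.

Repeat the short exposure in medium without sodium pyruvate. DMEM/F12 contains about 0.5 mM, and pyruvate can prevent hypoxic granules however well the workstation controls oxygen. The arsenite wells validate staining and detection, but cannot show that this medium allows a response to hypoxia. An overnight exposure would address a different question.

About an hour beforehand, rinse the wells and add serum-free, high-glucose DMEM with glutamine and no pyruvate. Include wells in growth medium and wells in the new medium plus 1 mM pyruvate, and prepare an identical normoxic plate. Remove half the volume just before transfer. Try one and two hours below 1% oxygen, and keep fixing inside the workstation, since granules disperse within 15–30 minutes in air.

Have the imager count double-positive cytoplasmic foci in at least 100 cells per condition, in triplicate. Adopt the shortest exposure that gives a clear response with negative normoxic controls. Evidence for the pyruvate effect is limited, so the add-back matters: if it suppresses the granules, losing B27 does not by itself explain them.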